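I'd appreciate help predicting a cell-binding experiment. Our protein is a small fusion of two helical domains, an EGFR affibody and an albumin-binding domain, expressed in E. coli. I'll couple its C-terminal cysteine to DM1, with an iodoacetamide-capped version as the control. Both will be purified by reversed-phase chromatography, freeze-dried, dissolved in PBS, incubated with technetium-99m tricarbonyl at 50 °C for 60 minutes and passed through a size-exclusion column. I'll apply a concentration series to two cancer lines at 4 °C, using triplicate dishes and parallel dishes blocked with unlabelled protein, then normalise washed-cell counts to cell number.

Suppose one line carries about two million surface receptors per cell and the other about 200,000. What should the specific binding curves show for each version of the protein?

Let's ask what might fail to cancel between our two proteins. Both face solvent, drying and heat, and the DM1 version might recover less well. But these small helical bundles have no disulfides to scramble and refold readily, and 50 °C is mild for them. We would need about half the protein inactivated to double the apparent KD, which is unlikely. DM1 sits away from the binding face, and any extra stickiness should subtract out with the blocked dishes.

The cell lines also differ in how much ligand they remove. A million high-expressing cells carry roughly 3 pmol of receptor, as much as 1 ml of a 3 nM solution supplies. Depletion could shift that curve rightwards, so we should use ample volume or fit against measured free concentration. It won't change the true plateau.

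We should therefore see saturable curves for both versions, with similar KD values, probably in the nanomolar range, and plateaus about tenfold apart between the lines. At 4 °C internalisation is negligible and DM1 has little opportunity to act. Once we convert counts using each preparation's own specific activity, the two versions should nearly overlap, levelling off near 3.3 and 0.33 pmol per million cells.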